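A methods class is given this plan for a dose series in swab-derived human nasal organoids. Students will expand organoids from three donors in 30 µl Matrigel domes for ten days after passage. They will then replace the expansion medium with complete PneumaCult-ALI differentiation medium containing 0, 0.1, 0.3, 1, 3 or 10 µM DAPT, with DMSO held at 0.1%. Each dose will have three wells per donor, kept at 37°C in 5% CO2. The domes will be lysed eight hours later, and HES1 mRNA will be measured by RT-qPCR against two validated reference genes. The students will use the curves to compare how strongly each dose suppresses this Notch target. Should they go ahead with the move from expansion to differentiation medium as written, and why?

The main thing to settle is whether changing the medium while adding DAPT could be mistaken for an effect of the drug. Withdrawing expansion factors and supplying fresh medium can both alter HES1, which responds to signals besides Notch. However, the zero-dose wells undergo the same switch, with the same DMSO, for the same eight hours. Within each donor, only the DAPT concentration differs, so the switch sets the baseline without confounding the comparison.

A shared change could still spoil the experiment if it removed the signal you want to suppress. That would require Notch to be largely silent in the new medium. But Notch signaling comes from contact between neighboring cells, which intact organoids retain, and it operates during airway differentiation, where it favors secretory over ciliated fates. PneumaCult-ALI supports both lineages, so there is good reason to expect DAPT-sensitive HES1 expression.

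You might also wonder whether the doses will produce different cell mixtures, so that the qPCR reflects composition instead of target suppression. That would matter after days of treatment, but eight hours is too short for substantial changes in cell type. For the same reason, the lack of an air interface is no obstacle, since the students don't need mature epithelium.

Eight hours is nevertheless long enough for the intended response. DAPT is a small molecule that diffuses readily through Matrigel, and both cleaved Notch and HES1 mRNA turn over quickly. Differences in dome content are handled by the validated reference genes, and each donor has its own vehicle wells to account for differences in baseline.

So yes, they should go ahead with the medium change as written. I expect HES1 to fall with increasing dose and level off in the low micromolar range, probably above zero because some expression is independent of Notch. I am confident that the comparison between doses is sound, and less sure of the exact midpoint and depth of suppression in each donor.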